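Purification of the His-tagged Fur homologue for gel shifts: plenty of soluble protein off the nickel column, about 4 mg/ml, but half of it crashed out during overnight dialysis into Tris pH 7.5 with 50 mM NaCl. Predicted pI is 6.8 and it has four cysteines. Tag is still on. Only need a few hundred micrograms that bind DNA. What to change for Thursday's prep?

The likeliest cause is the drop to 50 mM NaCl, with concentrated protein sitting close to its pI. For Thursday, keep the salt high and replace overnight dialysis with a desalting column.

1. Lyse, wash and elute in Tris pH 8.0 with 300 to 500 mM NaCl and 10% glycerol. Set the pH at the temperature you will use.
2. Include 0.5 mM TCEP throughout. Oxidation is the next suspect, because four cysteines can form intermolecular disulfides, and in many Fur proteins they hold a structural zinc.
3. Dilute the eluate to about 1 mg/ml and promptly desalt into 20 mM Tris pH 8.0, 300 mM NaCl, 10% glycerol and 0.5 mM TCEP. One millilitre is more than you need.
4. Leave out EDTA, which can strip the zinc, and keep the tag on for now.
5. Spin for 10 minutes at top speed in the cold, measure the supernatant, and flash-freeze single-use aliquots.

Before Thursday, spin the surviving material and try it in a gel shift, as you may already have enough active protein. Also run the precipitate on SDS-PAGE with and without reductant. Extra high bands that disappear on reduction implicate disulfides, whereas precipitate that redissolves in 500 mM NaCl points to low salt.

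If the new prep still clouds, suspect leached nickel bridging the tags. Treat a small portion with 1 mM EDTA and desalt immediately, checking that it still binds DNA. After that, I would cleave the tag if you can, or try an MBP fusion.

For the shifts, titrate roughly 10 nM to 1 µM protein in 50 to 100 mM final salt, which is usually tolerated at these dilutions. Most Fur proteins need a regulatory metal, so put about 100 µM MnCl2 in the binding reaction, gel and running buffer. Use Tris-borate without EDTA, since ordinary TBE can make good protein look inactive.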